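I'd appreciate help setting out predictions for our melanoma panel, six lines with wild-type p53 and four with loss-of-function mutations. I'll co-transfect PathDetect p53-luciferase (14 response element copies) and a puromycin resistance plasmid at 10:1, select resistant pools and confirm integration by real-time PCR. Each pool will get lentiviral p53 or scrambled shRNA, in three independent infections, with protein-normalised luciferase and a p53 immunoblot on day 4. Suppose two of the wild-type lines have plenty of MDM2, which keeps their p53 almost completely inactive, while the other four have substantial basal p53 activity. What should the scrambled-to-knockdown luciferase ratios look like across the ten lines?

The straightforward prediction is that the ratio rises above 1 only where p53 is driving the reporter to begin with. That would give four responsive lines and six with little or no response.

What could undo this is that p53's preference among response elements varies with cellular background, so a single reporter might miss activity at some natural promoters. To change your prediction, though, a line with substantial p53 activity would have to be almost unable to use this element. That is unlikely for 14 tandem copies of a strong binding sequence, which respond to p53 with little dependence on promoter-specific partners. Background and integration site can change the absolute brightness considerably, but each ratio compares a pool with itself, so those differences largely cancel. They may alter the size of a response, but are unlikely to erase it.

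The four wild-type lines with substantial basal activity should therefore give ratios clearly above 1, plausibly around two- to tenfold as a rough estimate. The size will depend on knockdown efficiency and the reporter's p53-independent background. For example, removing 80% of the p53-driven signal gives a ratio of 5 if background is negligible. Four days should be enough for both p53 and existing luciferase to turn over.

The two MDM2-rich wild-type lines should give ratios near 1, perhaps slightly above, because there is very little activity to remove. The four loss-of-function lines should also sit near 1, even where the immunoblot shows a strong mutant p53 band falling sharply after knockdown.

The simple prediction holds: expect four high ratios and six close to 1, with the two MDM2-restrained lines looking like the mutants in this assay despite their wild-type sequence.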